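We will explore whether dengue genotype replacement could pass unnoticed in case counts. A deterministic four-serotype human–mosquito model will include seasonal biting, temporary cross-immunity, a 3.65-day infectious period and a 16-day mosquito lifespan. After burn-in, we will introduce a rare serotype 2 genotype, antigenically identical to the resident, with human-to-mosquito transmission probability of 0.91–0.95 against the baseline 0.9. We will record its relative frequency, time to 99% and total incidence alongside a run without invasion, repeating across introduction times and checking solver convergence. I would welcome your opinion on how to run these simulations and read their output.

I'll start with how fast replacement should be. The advantage is about 1.1–5.6% per transmission cycle, and a cycle takes roughly 20 days, or longer with incubation. Rising from 0.1% to 99% needs about 11.5 log-odds units, so I estimate roughly 12 years at 0.95 and 60 at 0.91. A short run could therefore mistake slow replacement for failure. Mean incidence should change much less visibly, because only one serotype gains and endemic infections are largely limited by the supply of susceptible people.

Next I wonder what the introduction does besides adding a genotype. It also nudges the epidemic, and seasonal forcing with temporary cross-immunity can produce irregular or chaotic cycles. If your baseline settles into a stable cycle, that nudge fades. If it is chaotic, paired runs will eventually peak in different years even without any advantage, and tighter solver tolerances will not keep them aligned indefinitely. That could dominate a year-by-year subtraction, but should leave long-run incidence statistics intact.

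I also ask whether the genotype label is inert. Separate immune histories would accidentally create a fifth serotype, but antigenic identity, implemented as shared immunity, removes that problem. An introduction at 0.90 should confirm it by showing no sustained frequency trend.

I would run the plan, allowing a century or more for the weakest advantage and seeding by relabelling a fixed fraction of serotype 2 infections in both hosts. I would plot frequency as log-odds beside absolute serotype 2 incidence, since deterministic lineages survive troughs that real ones might not. I would compare annual totals and peak sizes with their range across a long run without invasion, and judge convergence on those summaries and replacement time. I expect slow replacement with incidence staying largely within its usual variation, which would show that, in this model, replacement can pass unnoticed in case counts.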